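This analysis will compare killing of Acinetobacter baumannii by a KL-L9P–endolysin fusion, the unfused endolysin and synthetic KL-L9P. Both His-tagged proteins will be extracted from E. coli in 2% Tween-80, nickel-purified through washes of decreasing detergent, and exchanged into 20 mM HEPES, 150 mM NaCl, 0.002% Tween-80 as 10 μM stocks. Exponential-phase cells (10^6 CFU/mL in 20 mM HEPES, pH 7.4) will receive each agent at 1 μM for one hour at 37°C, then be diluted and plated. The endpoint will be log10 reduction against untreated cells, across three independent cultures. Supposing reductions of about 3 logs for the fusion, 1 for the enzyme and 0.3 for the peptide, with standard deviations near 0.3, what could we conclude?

We would conclude that, at 1 μM in this buffer, the fusion kills A. baumannii much more effectively than either component, leaving about 100-fold fewer survivors than the endolysin and 500-fold fewer than the peptide. With three cultures and standard deviations near 0.3, the two-log advantage over the enzyme is roughly eight times its standard error.

Tween-80 accompanies the proteins and could in principle affect membranes or enzyme activity, but the 2% used for extraction is washed down, and the stocks are diluted tenfold into the assay. That leaves about 0.0002%, or 2 μg/mL, of a mild nonionic detergent, far too little to be expected to damage these cells or unfold a protein. Both proteins also bring the same amount, so it cannot account for the gap between them.

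The separate effects of enzyme and peptide sum to about 1.3 logs, which the fusion exceeds by about 1.7. We will report that adding KL-L9P to the endolysin raises one-hour killing from roughly 90% to 99.9%.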